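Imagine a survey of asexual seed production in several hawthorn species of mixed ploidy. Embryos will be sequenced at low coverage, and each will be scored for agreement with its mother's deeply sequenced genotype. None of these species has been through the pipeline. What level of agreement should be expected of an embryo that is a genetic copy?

A clone shares its mother's genotype, so its expected match is about 1 − e, where e is the fraction of calls that disagree through error. One shared cutoff assumes similar e across mothers. Some tetraploid apples break that assumption enough for clones to look outcrossed, which makes it a risk to check in hawthorn.

A mother's own DNA has no true differences, so two shallow replicates prepared with her embryos estimate e as 1 − their mean match.

Keep the shared cutoff if her replicates agree with the pool. Otherwise, set her baseline separately and, since looser cutoffs may admit non-clones, confirm by deeper genotyping.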